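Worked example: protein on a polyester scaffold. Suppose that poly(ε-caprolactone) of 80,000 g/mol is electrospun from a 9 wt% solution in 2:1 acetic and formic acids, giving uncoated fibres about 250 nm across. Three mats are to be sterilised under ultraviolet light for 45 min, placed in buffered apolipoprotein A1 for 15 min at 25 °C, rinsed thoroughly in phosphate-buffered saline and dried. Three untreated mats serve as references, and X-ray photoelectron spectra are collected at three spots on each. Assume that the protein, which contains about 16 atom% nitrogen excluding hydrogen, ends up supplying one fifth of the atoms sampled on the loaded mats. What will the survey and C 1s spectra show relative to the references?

XPS reports elements and their bonding in roughly the outer 10 nm. Poly(ε-caprolactone) contains no nitrogen, so nitrogen marks protein. Could soaking itself alter the fibres? This hydrophobic polyester barely swells in water, melts near 60 °C and hydrolyses over months to years, so a brief soak at 25 °C leaves it intact.

The loaded mats will therefore show a new N 1s peak near 400 eV, at about 0.2 × 16 = 3.2 atom%, while the references show essentially only carbon and oxygen. Their C 1s spectra will gain an amide component near 288.1 eV and C–N intensity near 286.3 eV, with a proportionally smaller ester peak near 289 eV.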